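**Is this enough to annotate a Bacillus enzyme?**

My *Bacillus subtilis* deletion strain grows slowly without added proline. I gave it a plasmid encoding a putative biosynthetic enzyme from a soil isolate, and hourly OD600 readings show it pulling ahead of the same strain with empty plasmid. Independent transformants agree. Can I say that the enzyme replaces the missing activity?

**Best answer:** You would see the same gap if the empty plasmid harmed the cells and cloning relieved the harm. Every transformant would repeat that error. This happens in *E. coli* GR536, where intact pBAD30 promotes lysis by a resident ϕ80 prophage. The evidence covers just that pairing, so test yours before assuming anything.

Grow four cultures, with and without proline: untransformed host, empty plasmid, your construct, and a catalytically inactive version. Take readings roughly every six minutes and use a linear axis. Watch for a pause or drop below about OD600 0.25, since cells can lyse and regrow between hourly points. A drop despite added proline argues against starvation.

Spin down samples around any pause and spot tenfold supernatant dilutions on a soft-agar lawn of a suitable *Bacillus* indicator. A blank lawn is inconclusive if that strain is resistant.

If the empty plasmid alone does badly, replace it with the inactive version, provided that grows like untransformed cells. If it passes these checks, keep it. Claim complementation only for an advantage over sound controls that is specific to proline shortage.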